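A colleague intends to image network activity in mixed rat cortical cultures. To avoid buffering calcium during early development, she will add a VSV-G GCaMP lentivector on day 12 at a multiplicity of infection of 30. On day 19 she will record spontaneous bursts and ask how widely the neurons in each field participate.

She should test adding hyaluronidase with the vector before committing her cultures. Neurons without the indicator are invisible in these recordings, and vector alone at this age will leave many gaps. With her settings, 30 U/mL can be expected to raise neuronal transduction by around 20 percentage points.

She needs sister wells with her planned vector dose plus 0, 10 or 30 U/mL of freshly made bovine testicular enzyme (Type I-S), left in place for a minimum of two days. On their own these concentrations bring no detectable rise in death. Stronger treatment can be lethal and should be avoided.

Death should be scored on culture day 15, followed by neuron survival, the indicator-positive fraction and activity on day 19. The activity comparison matters most, because we don't know that treated neurons fire normally. She should compare burst rate and synchrony using equal numbers of sampled cells, since seeing more neurons can itself change burst detection.

I would approve the lowest dose that fills in the field usefully with survival and activity unchanged. Failing that, she should keep her original plan.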